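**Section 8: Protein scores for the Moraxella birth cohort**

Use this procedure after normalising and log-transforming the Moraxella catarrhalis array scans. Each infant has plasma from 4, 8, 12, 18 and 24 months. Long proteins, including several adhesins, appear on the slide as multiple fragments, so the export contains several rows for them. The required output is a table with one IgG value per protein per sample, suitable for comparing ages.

1. Correlate each protein's fragment pairs across ages within each infant, using Pearson's r. Average over pairs and infants, because individual estimates are unreliable.
2. Flag bright proteins scoring no higher than near-background proteins, since fragments of true antigens usually track each other.
3. Plot the fragments by age and examine raw values for saturation. **This check matters most.** A fragment that is high from the outset can freeze the maximum while others change, without the top rank ever switching. Evidence on how widely this occurs is sparse.
4. Retain persistently bright fragments, which may be major targets. Where available, use unrelated human monoclonals to test for nonspecific capture.
5. If masking is present, enter the arithmetic mean of all fragment log signals, so that each contributes. Keep the set constant across ages, and copy single spots unchanged. The maximum remains acceptable for a lone unsaturated responder.
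6. Review mean, maximum and fragment trends together. Averaging only lessens masking, so tabulate the dominant region and the remainder separately if change is still obscured.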